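A hasty reader takes all the RNA on a nitrocellulose membrane to be crosslinked to protein, since free RNA supposedly passes through. Yet some membranes retain RNA from cells that were never crosslinked, by an unknown mechanism. Finding a molecule on a support doesn't establish how it is held there. Omitting the linking step tests that.

**Exercise.**

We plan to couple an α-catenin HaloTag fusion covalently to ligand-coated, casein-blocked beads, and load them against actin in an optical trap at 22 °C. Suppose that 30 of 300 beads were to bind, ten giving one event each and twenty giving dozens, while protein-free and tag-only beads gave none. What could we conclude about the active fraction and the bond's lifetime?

**Solution.** The plan treats everything left on a washed support as properly linked. Supports can also retain unlinked molecules, which swell the count. The bead stands in for the membrane, and ligand coupling for crosslinking, though the mechanisms may differ. Neither control contains the actin-binding part, so neither tests for this. Reporting 10% could overstate activity, and pooling all events could mix anchor failures into the bond's lifetime.

Even blocked, covalently coupled beads can bind only once, probably because force plucks adsorbed protein from the blocking layer. Require at least two separate loaded events. The provisional active fraction is then 20/300, about 7%, with the other ten reported separately. Take lifetimes only from repeat binders that always release in one step. Finally, incubate blocked, ligand-free beads with the full fusion and assay them identically. They should almost never bind twice. If they do, wash better or raise the cutoff.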